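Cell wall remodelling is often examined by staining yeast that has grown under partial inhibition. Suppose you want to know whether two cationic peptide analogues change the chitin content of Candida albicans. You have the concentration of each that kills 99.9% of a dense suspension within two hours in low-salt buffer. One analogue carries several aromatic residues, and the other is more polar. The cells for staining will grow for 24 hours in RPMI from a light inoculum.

A chitin comparison requires similar inhibition in both cultures, and one multiplier applied to both buffer values may not deliver it. Salt can leave a polar analogue needing tens of times more peptide. A hydrophobic relative may lose so little activity that fewer cells, longer exposure and an easier endpoint cancel the loss. Its sublethal dose can then lie below its buffer killing concentration.

Dose each analogue separately. Prepare twofold dilutions from about 0.4 to 100 μM with the final medium, inoculum and duration. Use XTT reduction to find the IC90, the concentration that lowers metabolic activity by 90%. Begin at one quarter to one half of it, adjusting from the curves for comparable inhibition and enough biomass.

Run a dilution plate beside the main cultures. Before staining, confirm that treated cells grew substantially, though less than controls, and that most have intact membranes. The evidence behind this guidance is narrow, so that check matters. Dense cultures, biofilms and plasma each require their own titration.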